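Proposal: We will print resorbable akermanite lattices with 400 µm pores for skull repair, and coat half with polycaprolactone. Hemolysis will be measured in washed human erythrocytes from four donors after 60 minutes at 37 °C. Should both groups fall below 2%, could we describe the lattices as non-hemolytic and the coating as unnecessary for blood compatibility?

Review: Neither claim would follow. The plan stops a cumulative process at a customary point, and anything that builds slowly will then be scored as missing. People selecting sugar-binding phages meet this problem: enrichment can be modest, possibly because binding is weak, so the usual few rounds seem to yield no binders although more would recover them.

Your minutes are their rounds. A dissolving lattice keeps changing the liquid around it, which probably explains why such ceramics can lyse cells late. You risk passing a damaging material and discarding its protection.

Scaffolds indistinguishable at one hour can show large and unequal lysis after a day. Please run separate triplicates for 1 and 24 hours, holding scaffold mass and volume constant. Because cells deteriorate and ceramics shed particles overnight, include saline and water-lysed controls and cell-free blanks for each time. Present both results, and base any claim about the coating on the 24-hour values.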